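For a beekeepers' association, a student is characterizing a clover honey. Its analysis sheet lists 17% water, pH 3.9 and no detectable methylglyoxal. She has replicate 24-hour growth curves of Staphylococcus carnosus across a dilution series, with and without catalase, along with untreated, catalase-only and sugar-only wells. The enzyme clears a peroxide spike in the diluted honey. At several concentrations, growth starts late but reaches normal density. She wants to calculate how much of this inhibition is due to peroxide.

Crediting all catalase rescue to peroxide can mislead when honey contains substantial methylglyoxal (MGO), as manuka does. Catalase can partly relieve inhibition by MGO alone, so such honeys need matched MGO controls with and without the enzyme. This clover honey has no detectable MGO, so ordinary subtraction is appropriate.

The calculation follows from how the curves form. Inhibitors postpone growth, and because these cultures eventually reach normal density, the information lies in their timing. Suppose that peroxide contributes a delay H, that sugar and other constituents contribute N, and that the delays add. The total is then:

D(honey) = H + N.

The spike control shows that catalase clears peroxide in this material. There is no MGO delay for it to shorten as well, so:

D(honey + catalase) = N.

Subtracting the second equation from the first gives H, and dividing by the total gives the share. The student should proceed as follows.

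1. Blank-correct the readings and set a threshold at 10% of the untreated maximum optical density.
2. Interpolate the time at which each well crosses it. Report wells that never cross as over 24 hours, and leave them out of the arithmetic.
3. Obtain D(honey) by subtracting the untreated broth time. Obtain D(honey + catalase) by subtracting the catalase-only broth time.
4. At each concentration with a measurable delay, calculate the peroxide share as [D(honey) − D(honey + catalase)]/D(honey).
5. Report the share with its replicate error, and call the remainder non-peroxide activity. The sugar-only wells indicate how much of that remainder sugar could explain.

At concentrations where growth is all or nothing, there is no delay to divide. She can describe that end of the series by comparing minimum inhibitory concentrations with and without catalase. Her existing plates contain everything needed, and she can report the subtraction without an MGO adjustment.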